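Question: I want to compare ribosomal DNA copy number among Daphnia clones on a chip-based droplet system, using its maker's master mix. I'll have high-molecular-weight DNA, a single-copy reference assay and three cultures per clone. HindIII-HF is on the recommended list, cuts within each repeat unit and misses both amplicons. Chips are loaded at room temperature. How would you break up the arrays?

Best answer: Whichever way you choose, your count will rest on a preparatory reaction whose product you never see. If you fold that reaction into another one's mixture, you change its buffer and often its temperature, and you can't assume that it still finishes.

For you, unfinished cutting would send long runs of repeats into single droplets. Copy numbers would come out low, and a clone whose DNA happened to shear more could seem to have more repeats.

Being recommended doesn't guarantee cutting during setup. In QX200 EvaGreen Supermix, genomic DNA is still largely intact after a quarter of an hour with HindIII-HF at room temperature, whereas 37 °C works. Since the cause hasn't been identified, I can't say whether your mix does the same.

To find out, run four gel lanes with about 140 ng of DNA each. Two are controls: untreated DNA and a digest in the enzyme's own buffer. The others get 5.5 U of enzyme in 22 µL of your 1× mix, for 15 minutes at either room temperature or 37 °C. Use a condition that smears like the digested control. If neither does, cut separately and dilute into the mix. A smear can't prove that all repeats are apart, so also check one clone's count against a predigested aliquot.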